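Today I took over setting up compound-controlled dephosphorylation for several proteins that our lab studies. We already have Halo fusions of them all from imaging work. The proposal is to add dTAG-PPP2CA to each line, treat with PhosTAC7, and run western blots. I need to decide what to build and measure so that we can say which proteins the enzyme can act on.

Reusing the fusions is convenient, but each blot will test the tags and ligand as much as the enzyme. PhosTAC7 reportedly works for some substrates, yet chloroalkane bridges can also make a Halo fusion dwindle with dose while leaving its phosphorylation apparently unchanged. I could mistake that for success on a phospho blot, or for an unsuitable enzyme on a mobility blot.

For each protein, I will therefore match expression across active PPP2CA, inactive H118Q and dTAG-only lines, then titrate the compound. I will record the full target smear over a loading control separately from phospho-signal over total target. A lambda phosphatase lane will mark the dephosphorylated position. A hit must shift or lower its phospho-to-total ratio only when compound and active enzyme are both present.

Anything that just fades gets recloned with bromoTAG and retested with non-covalent BDPIC, starting at 100 nM for two hours. TFEB fades with the Halo bridges but is quickly dephosphorylated by the same enzyme this way. Since the cause is unknown, I cannot predict which of ours will need it.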